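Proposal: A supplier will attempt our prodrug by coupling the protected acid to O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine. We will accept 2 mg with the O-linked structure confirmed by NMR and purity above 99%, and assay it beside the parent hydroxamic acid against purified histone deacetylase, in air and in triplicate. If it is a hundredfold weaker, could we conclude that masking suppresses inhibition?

Review: The synthesis assumes that one building block will behave like its relatives. When such an intermediate decomposes instead, the next step delivers little product, and a crude sample can seem inactive simply because it contains little of the intended compound. This hydroxylamine is indeed unstable, for unknown reasons, which is why alkylating the protected hydroxamic acid with the chloromethyl nitroimidazole is the better preparation.

Your question, however, concerns a sample whose structure and purity are conditions of acceptance. Decomposition may cost the supplier time or force a change of route, but it cannot alter the potency of the verified molecule. A hundredfold difference would show that masking suppresses inhibition under these assay conditions. Run the comparison as proposed.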